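A pharmacologist naturally expects a channel blocker to reduce sodium entry. Yet in cultured stomach cells, concentrated TPPO, a TRPM5 blocker, raises the sodium signal on its own, possibly through other channels. TRPM5 then seems uninvolved, although silencing its gene shrinks the response.

A sleep researcher expects ivermectin to affect only neurons given an engineered silencing channel. High doses, however, cut sleep in mice lacking a functional channel, lending those neurons a role that they may not have.

Both mistake a drug's total effect for its advertised one.

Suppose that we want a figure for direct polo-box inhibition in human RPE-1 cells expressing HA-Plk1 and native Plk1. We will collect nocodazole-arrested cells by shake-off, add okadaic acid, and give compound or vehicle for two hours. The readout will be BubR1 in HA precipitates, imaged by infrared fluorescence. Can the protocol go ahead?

Again, one subtraction would merge two routes to a signal.

| Readout | Intended action | Extra route | Error |
|---|---|---|---|
| Sodium | TRPM5 block | Possibly other channels | Role hidden |
| Sleep | Neuronal silencing | Drug's own effect | Role inflated |
| Bound BubR1 | Domain block | Probably reduced Cdk1 priming | Block inflated |

Plk1 helps activate Cdk1, and in HeLa cells Cdk1-primed partners can lose a third to over half of their recovery without competition, despite both additives. Findings elsewhere are mixed, and for RPE-1 this is only a suspicion.

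To settle it, add a bait shown in vitro to bind phosphopeptide but resist the compound. BubR1 lost from that bait would reveal an indirect or off-target effect. Base your figure on phosphorylated, self-primed PBIP1/CENP-U, normalised to bait and then to vehicle. Accept it if PBIP1 stays on the resistant bait and its shifted form holds steady in the input.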